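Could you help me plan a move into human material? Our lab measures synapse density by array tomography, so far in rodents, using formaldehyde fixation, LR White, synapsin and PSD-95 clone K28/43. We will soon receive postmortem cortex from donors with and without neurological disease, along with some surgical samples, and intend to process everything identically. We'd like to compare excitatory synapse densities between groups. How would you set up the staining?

Start with K28/77, and test it beside K28/74 and K28/37 on your actual postmortem blocks before collecting data. Your current clone performs well in mouse and surgical cortex, yet its specific labeling can all but vanish in autopsy cortex prepared the same way. That would look like devastating synapse loss.

1. Commit to one clone across cohorts. All three alternatives also stain surgical and mouse tissue. Should you add osmium, screen again, beginning with K28/38, K28/74, K28/86 and K28/91. Don't rely on validation in blots or conventional histology, which transfers poorly to resin.

2. Respond to failure by trying further siblings, even archived ones. Leave protocol changes until later, because gentler fixation may cost you other targets and resin removal degrades fine structure.

3. If candidates run into the dozens, narrow them down with COS-1 cells. Transfect roughly half the culture with PSD-95 and a marker. Three days later, pellet the cells, then fix and embed them as you do tissue. Stain 400 nm sections in 96-well plates and grade selectivity for marked cells from 0 to 4, advancing grades of at least 2. Roughly one reject in ten may be usable, and passing says nothing about postmortem effects.

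4. Make the real decision on serial 70 nm sections from several study donors, titrating each antibody there. Include synapsin and an independent PSD-95 antibody. After excluding autofluorescent lipofuscin, look for puncta that extend through at least two sections, face presynaptic labeling, and spare nuclei and inhibitory synapses.

5. Define synapses with the reference marker and weigh two scores together. Sensitivity is detected synapses divided by volume, and specificity is detected synapses divided by the candidate's total puncta. Reproduce any density decrease with another clone before calling it biological.

Support for the autopsy recommendation is slim and qualitative, which makes step 4 essential. There is no correction factor, and working clones may not reach surgical densities, so judge disease effects against your postmortem controls.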